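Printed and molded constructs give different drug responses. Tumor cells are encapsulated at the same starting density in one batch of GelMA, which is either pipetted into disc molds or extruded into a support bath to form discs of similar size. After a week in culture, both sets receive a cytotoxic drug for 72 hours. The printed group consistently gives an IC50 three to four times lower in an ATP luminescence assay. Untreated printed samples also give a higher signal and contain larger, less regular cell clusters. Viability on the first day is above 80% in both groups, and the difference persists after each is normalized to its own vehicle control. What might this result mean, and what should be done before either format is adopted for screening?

Most likely, the printed cells are dividing faster in a softer, more porous gel, making them more drug sensitive. If your bath is gelatin microparticles, prints can be over ten times softer than molded discs, probably because trapped particles melt out and leave pores. Bath dilution or weaker curing could add to this, and vehicle normalization does not correct for growth rate. Better drug penetration or more complete ATP extraction could also contribute.

Before adopting either format:

- Compare modulus and swelling on day one and at dosing, since vigorous growth can soften gels further, and test molded discs softened to match the prints.
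- Measure ATP at dosing and endpoint, then compare growth-corrected GR50 values. Convergence points to proliferation, which EdU can confirm.
- Check ATP against DNA from fully digested gels, extending lysis if recovery differs.
- If the gap persists, compare penetration using doxorubicin fluorescence in sections.

Then run several reference drugs across three independent batches. If rankings agree, choose molding for simplicity, unless printing better matches your tumor's known responses.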